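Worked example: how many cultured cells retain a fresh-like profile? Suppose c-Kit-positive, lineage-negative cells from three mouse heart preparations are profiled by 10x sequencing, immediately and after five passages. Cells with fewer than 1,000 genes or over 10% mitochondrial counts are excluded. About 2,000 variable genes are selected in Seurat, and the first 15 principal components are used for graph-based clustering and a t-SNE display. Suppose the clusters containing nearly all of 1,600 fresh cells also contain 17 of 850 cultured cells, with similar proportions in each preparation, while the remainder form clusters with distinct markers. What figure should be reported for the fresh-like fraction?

A cultured cell counts as fresh-like here if it is assigned to one of the clusters containing the fresh cells. It is reasonable to wonder whether the separation depends on t-SNE settings, since perplexity can change how islands appear. However, the clusters come from a neighbour graph built on the principal components, and t-SNE only displays them. Changing the perplexity would redraw the picture without changing a single assignment.

The number of principal components does enter the clustering, so using 10 or 30 instead of 15 could move a few borderline cells. To change the conclusion, it would have to merge hundreds of cultured cells with the fresh ones. That is implausible when the main cultured clusters have their own markers, which are differences in measured expression, and the same split appears in all three preparations. A contrast this broad will normally lie in the first few components.

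The denominator is the 850 cultured cells that passed quality control, as the 1,600 fresh cells serve only to define the reference clusters. The fraction is 17 ÷ 850 = 0.020. A binomial 95% interval is roughly 1–3%, and the agreement between preparations supports pooling them, with the three individual values shown alongside.

The figure to report is **about 2% of cultured cells (17 of 850) with a fresh-like profile after five passages**.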